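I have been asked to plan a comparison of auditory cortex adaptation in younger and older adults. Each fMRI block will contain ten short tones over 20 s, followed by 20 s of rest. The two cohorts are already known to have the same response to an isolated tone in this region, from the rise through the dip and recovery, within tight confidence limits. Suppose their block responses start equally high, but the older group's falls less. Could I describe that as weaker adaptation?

The BOLD response to a brief stimulus ends in an undershoot, which subtracts from the responses that follow it. In a linear model with this timing, a group with shallower undershoots keeps a higher plateau after nearly the same onset peak, with no adaptation involved. When undershoots differ, I would therefore try comparing people with similar post-block dips before interpreting the decline.

These cohorts, though, share the whole single-tone response, dip included, and they will hear the same train. Adding up identical responses at identical times gives identical block timecourses. Summation cannot separate the groups, so a late gap would mean that repetition changes their responses differently.

The ordinary analysis will do. I will express each timecourse as percent change from the mean at −4, −2 and 0 s, then average 4–6 s and 12–20 s after block onset, reporting 26–30 s to complete the description. If the early responses are comparable and the older adults stay reliably higher late in the block, I will report probable weaker adaptation.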